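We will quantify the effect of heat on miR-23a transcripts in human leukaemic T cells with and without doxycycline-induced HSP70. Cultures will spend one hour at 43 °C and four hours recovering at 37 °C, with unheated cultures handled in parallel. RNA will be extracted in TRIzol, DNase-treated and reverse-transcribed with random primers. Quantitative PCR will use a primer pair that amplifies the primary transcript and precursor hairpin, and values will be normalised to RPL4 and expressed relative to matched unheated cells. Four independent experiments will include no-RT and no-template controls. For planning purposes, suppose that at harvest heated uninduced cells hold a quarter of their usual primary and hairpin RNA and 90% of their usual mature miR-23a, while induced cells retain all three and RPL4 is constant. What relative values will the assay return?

Random priming copies the primary transcript and hairpin, and the primer pair measures them together. Mature miR-23a, at about 21 nucleotides, is too short to support this amplicon and contributes no signal. With RPL4 constant, heated uninduced cells will therefore return **about 0.25** relative to their unheated controls, a ΔΔCt of +2. Heated induced cells will return **about 1.0**, a ΔΔCt of zero, and both unheated groups are 1 by definition.

The mature pool remaining at 90% fits its slower turnover and changes neither value. Since our question concerns transcripts, the assay suits it. We will report a 75% loss of primary and precursor miR-23a RNA after heat, prevented in HSP70-induced cells.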